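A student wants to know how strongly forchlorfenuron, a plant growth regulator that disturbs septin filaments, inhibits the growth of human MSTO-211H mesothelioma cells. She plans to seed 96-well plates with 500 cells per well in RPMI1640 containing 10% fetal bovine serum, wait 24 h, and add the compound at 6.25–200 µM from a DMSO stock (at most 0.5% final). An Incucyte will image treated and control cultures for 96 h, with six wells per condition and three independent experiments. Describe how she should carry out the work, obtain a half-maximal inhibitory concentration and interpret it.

The inhibitory concentration comes from a ratio of treated to control growth, so anything else that differs between those wells deserves attention. One candidate is solvent. If DMSO rises with dose, a single control cannot cancel it everywhere. At 0.5% or less its effect is probably small, and at intermediate doses smaller still, but bringing every well to the same percentage removes the question.

The Incucyte also reports covered area, which tracks cell number only if area per cell is similar across wells. A septin-disturbing compound could change spreading. A 20% change in area would turn a true 50% response into 40% or 60%, shifting the estimate modestly, probably by less than one twofold dilution. Against several doublings of growth, this is unlikely to create or conceal strong inhibition, and the images and an endpoint nuclear count can reveal its size.

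Controls could also fill their wells while treated cells keep growing, understating inhibition. With a doubling time of roughly a day, 500 cells become about 16,000 over five days, which should approach confluence only near the end. The low seeding density is therefore suitable.

She can proceed with the plan, using a 40 mM stock, twofold dilutions from 200 to 6.25 µM, and 0.5% DMSO throughout. She should seed evenly, fill the outer wells with buffer, check the top dose for precipitate, and image every two to three hours from dosing with one analysis mask. At 96 h, or the last common time before controls plateau, she should express confluence relative to vehicle and fit a four-parameter logistic curve against log concentration for each experiment. She should report the geometric mean of the three concentrations giving 50% of control, with its confidence interval. This value describes growth inhibition for that duration in 10% serum. It does not by itself distinguish arrest from death or show that septins are responsible.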